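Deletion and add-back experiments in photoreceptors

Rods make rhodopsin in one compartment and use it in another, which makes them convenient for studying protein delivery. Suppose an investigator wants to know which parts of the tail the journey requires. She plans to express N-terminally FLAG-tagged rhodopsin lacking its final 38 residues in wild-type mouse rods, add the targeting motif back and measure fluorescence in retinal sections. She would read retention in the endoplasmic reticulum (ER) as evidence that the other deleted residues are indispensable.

This deletion also removes the lysine that flanks the last transmembrane helix. Tailless rhodopsin needs both that lysine and the motif to reach the outer segment of wild-type rods, so adding back only the motif makes a functional signal appear inactive. The lysine may help seat the helix, or it may give the motif the spacing or context needed for binding. Restoring it works in either case.

1. Mark the end of the helix and locate the lysine before choosing the cut. Keeping this residue is the most consequential choice in the design.
2. Prepare four constructs with the same N-terminal tag: the bare truncation, the truncation plus motif, a short native stub containing the lysine, and the lysine followed by the motif.
3. Express them alongside full-length, untargeted and ER-resident references. These show what normal delivery, absence of targeting and retention look like in the same tissue.
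4. Collect unsaturated images, subtract background and divide outer segment signal by the signal in the whole rod.
5. Compare lysine plus motif with the stub to measure what the motif contributes, and with motif alone to measure what the lysine contributes. Expect only the combination to rescue, with roughly a third of the protein arriving.
6. Repeat the key constructs and references in rhodopsin-knockout rods. There the lysine-plus-motif protein stays mostly in the cell body, so its delivery in wild-type cells does not show that it is sufficient by itself.

Larger elements still contribute. Truncated rhodopsin that keeps helix 8, the short helix after the last membrane span, leaves the ER without the motif. In a truncation ending just after helix 8, mutating its conserved phenylalanine-arginine pair causes retention despite the presence of both lysine and motif.

The investigator should therefore move her cut to spare the lysine, and base her verdict on that backbone with and without the motif.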